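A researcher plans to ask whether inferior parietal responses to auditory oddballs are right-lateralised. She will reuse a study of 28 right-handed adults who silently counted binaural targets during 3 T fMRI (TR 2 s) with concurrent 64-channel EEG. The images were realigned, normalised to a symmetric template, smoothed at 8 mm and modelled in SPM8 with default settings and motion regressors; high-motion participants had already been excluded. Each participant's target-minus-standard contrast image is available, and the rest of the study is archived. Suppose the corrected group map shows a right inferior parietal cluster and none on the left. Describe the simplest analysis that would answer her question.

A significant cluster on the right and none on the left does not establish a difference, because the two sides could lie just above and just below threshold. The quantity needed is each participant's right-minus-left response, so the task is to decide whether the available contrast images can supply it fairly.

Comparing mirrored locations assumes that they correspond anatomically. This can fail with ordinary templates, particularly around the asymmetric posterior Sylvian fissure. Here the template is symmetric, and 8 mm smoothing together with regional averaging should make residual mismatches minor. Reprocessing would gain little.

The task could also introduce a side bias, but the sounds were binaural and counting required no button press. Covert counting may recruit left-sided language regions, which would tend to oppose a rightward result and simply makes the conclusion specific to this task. A more basic question is whether both sides were analysed at all. By default, SPM8 excludes dim voxels, and a voxel missing in one person is missing from the group map. The design cannot reveal whether this happened, but it has been found experimentally that EEG equipment, probably its cables, can darken one patch of cortex enough to exclude it. How often this occurs is uncertain, yet it would produce just this one-sided picture.

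She should therefore begin by checking what fraction of a mirrored anatomical inferior parietal region has data in each contrast image. Any substantial gap means retrieving the archived images, inspecting their means for dark patches, and refitting with a lowered intensity threshold and an explicit brain mask. With coverage matched and usable signal on both sides, she can test the 28 right-minus-left regional differences against zero. A reliably positive difference then supports right lateralisation, whereas unrecoverable left-sided signal leaves the question unanswerable from these data.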